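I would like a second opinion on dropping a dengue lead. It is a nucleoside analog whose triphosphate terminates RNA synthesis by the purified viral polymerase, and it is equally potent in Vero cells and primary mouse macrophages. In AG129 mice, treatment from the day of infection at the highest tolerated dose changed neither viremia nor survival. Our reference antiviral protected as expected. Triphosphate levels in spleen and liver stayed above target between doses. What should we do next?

Treat this as a credible failure and deprioritize the lead.

AG129 mice can give a false negative when a drug acts on the host and needs the interferon receptors these animals lack. For such a drug, you would compare activity in AG129 and wild-type primary cells before deciding. Yours stops the viral polymerase directly. It also keeps its potency in Vero cells, which make no type I interferon, so there is no reason to delay the decision for that comparison.

Finish the ordinary review. First, calculate the treated-versus-vehicle difference in log10 viremia, and check that its confidence interval excludes the reduction you required. Next, compare survival by log-rank test, without reading harm into a small difference in medians. Then document that the reference drug worked and that the active metabolite reached the relevant tissues.

If the interval rules out a useful effect, record a no-go. You already began treatment early and dosed to the tolerability limit, so your resources are better spent on a backup compound.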